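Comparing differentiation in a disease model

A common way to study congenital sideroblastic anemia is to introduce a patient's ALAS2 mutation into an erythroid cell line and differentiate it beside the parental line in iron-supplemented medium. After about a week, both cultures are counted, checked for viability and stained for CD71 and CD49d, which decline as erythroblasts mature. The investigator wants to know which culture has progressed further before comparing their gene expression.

These mutant cells lack heme and can accumulate iron. In that state, CD71 and CD49d may both fall even though the cells are less mature, so neither confirms the other. Let morphology decide the ranking: score May-Grünwald-Giemsa cytospins blind, by nuclear condensation and cell size. Then differentiate with 1 mM 5-aminolevulinic acid to bypass ALAS2, and score again. More heme, more mature forms and fewer ring sideroblasts support a heme-dependent maturation defect. For expression comparisons, replace marker sorting with an earlier parental harvest that looks no more mature than the mutant.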